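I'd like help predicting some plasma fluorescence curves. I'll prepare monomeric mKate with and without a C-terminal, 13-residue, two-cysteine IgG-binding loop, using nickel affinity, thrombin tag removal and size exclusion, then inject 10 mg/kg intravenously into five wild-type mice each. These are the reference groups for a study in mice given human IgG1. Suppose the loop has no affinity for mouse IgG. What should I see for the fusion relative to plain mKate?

With no IgG to bind, both proteins should be cleared mainly according to size. Monomeric mKate is about 26 kDa and the loop adds only about 1.5 kDa, so both pass readily through the glomerulus. The loop can extend circulation by attaching to IgG, which prevents filtration and gives access to FcRn recycling, but on your assumption it has no such partner in these mice.

The two cysteines could link molecules into dimers or aggregates, and a dimer of roughly 55 kDa would be filtered more slowly regardless of IgG binding. However, a substantial fraction of the dose would have to be dimeric to shift the main decay. Cysteines this close together favour closing their own loop, and size exclusion removes larger species. Once closed, the disulfide should be stable in plasma over the short time the protein circulates, so coupling to albumin should also be minor. A trace of either product might add a faint late tail. A non-reducing gel of the dosing material would confirm that you are injecting monomer.

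You should see essentially overlapping curves once each is background-subtracted and normalised to its earliest sample or its own plasma standard. Both should fall steeply, with most of the signal gone in roughly an hour or two, so sample within the first few minutes and closely through the first hour. That overlap would let you attribute longer circulation of the fusion in mice given human IgG1 to IgG binding.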